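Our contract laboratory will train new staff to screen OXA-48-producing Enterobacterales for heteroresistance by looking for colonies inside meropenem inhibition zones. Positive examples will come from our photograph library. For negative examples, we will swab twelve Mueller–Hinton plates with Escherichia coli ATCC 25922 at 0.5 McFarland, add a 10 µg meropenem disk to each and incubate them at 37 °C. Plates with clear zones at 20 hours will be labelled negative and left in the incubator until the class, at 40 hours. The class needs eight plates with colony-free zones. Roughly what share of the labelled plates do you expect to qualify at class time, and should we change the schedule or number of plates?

A plate labelled at 20 hours has to stay true to its label for another 20, so we need to ask whether anything inside the zone could still be alive and able to grow. The strongest reason to think so is that meropenem breaks down in warm agar. If a few dormant cells outlasted the drug, they could form late colonies that look like heteroresistance.

Some rough numbers help here. Ten micrograms spread through about 25 mL of agar would give 0.4 µg/mL, and the concentration near the disk stays above the plate average. This strain is inhibited by roughly 0.016 to 0.03 µg/mL. Even after several halvings, the interior of the zone should remain inhibitory for most or all of the extra time. Meropenem also kills growing cells, so very few will survive the first day, and any survivor would need many further hours to become visible. The margin is thinnest at the rim, where the edge may soften slightly without spoiling the example.

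Resistant cells are another possibility, but ATCC 25922 has no carbapenemase to amplify or to destroy the surrounding drug. That is an important difference from your OXA-48 isolates. A single mutation is very unlikely to let it grow well inside a meropenem zone, and the swab deposits only millions of cells.

That leaves ordinary mishaps. Lidded, inverted plates of normal depth should not dry seriously in 40 hours, and contamination should be occasional at worst. You would have to lose five of the twelve plates to fall short, which is a comfortable allowance.

Expect about 95% or more of the labelled plates to qualify, most often all of them. I am confident, though not certain, that you will have at least eight for the class. Keep the twelve plates and the schedule as they are.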